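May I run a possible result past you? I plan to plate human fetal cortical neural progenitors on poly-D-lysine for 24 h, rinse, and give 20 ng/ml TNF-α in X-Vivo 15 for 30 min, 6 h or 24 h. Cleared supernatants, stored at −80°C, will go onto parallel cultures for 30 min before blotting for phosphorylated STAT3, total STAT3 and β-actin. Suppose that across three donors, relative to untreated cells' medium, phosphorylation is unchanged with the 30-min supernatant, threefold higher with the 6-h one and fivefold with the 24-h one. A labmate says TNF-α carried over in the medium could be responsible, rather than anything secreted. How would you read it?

Your labmate is right that TNF-α will be carried over, since nothing in the transfer removes it. So what pattern would that produce on its own? All three supernatants start at 20 ng/ml, and the cytokine can only be consumed or degraded with time. The 30-minute supernatant should therefore contain at least as much of the added TNF-α as the later ones. If that were enough to phosphorylate STAT3 during a 30-minute exposure, the earliest sample would work at least as well as the others.

Instead it does nothing, and activity climbs to threefold and then fivefold while the added TNF-α is steady or falling. Your 30-minute sample is effectively the carryover control, and it has been through the same clearing, freezing and transfer. The signalling fits too. TNF receptors mainly drive NF-κB and MAP kinases, and STAT3 tyrosine phosphorylation usually follows indirectly, once cytokines have been made and released. Half an hour gives the recipient cells little time for that, whereas 6 or 24 hours gives the treated cultures plenty.

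I'd read it as TNF-α causing the progenitors to release a soluble STAT3-activating factor, detectable by 6 hours and more abundant by 24. Carryover doesn't explain the pattern. An IL-6 family cytokine such as LIF or IL-6 is the natural candidate, and neutralizing those in the supernatant would be the next step towards identifying it.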